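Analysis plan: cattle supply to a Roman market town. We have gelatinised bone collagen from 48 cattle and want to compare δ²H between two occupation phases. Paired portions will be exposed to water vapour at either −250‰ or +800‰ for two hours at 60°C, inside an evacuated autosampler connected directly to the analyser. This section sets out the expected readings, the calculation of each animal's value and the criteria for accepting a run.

We expect about 6% of the hydrogen to exchange (roughly 5–10%), so our 1050‰ water gap should separate paired portions by about 60–65‰. We will not plan around the familiar 17–25%, which overshoots even when halved. It comes mostly from offline equilibration, where re-adsorbed moisture may inflate it.

For every animal, using α = 1 for fractionation between exchangeable hydrogen and water, we will calculate:

f = (δheavy portion − δlight portion) / (1050α)

δexchangeable = α(δwater + 1000) − 1000

δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f)

Assuming 20% when 6% exchanged would put collagen near 0‰ about 44‰ too high with our light water.

Acceptance will rest on keratin, caffeine and sealed water standards, with a target precision of about 2.5‰. Fractions of 5–6% will not trigger reruns. Values near zero will prompt a vapour delivery check, and values well above 11% a check for moisture or contamination.

Because results from other laboratories are mixed, we will verify the expected range on our first batch.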